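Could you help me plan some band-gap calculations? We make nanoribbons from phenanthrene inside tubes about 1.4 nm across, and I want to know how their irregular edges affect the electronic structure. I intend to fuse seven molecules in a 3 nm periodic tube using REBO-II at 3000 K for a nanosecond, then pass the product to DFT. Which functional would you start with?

Secure the geometry before choosing a functional. Unmodified REBO-II will probably leave fragments, while aggressive dehydrogenation favors bare, curled carbon. Either would give you the wrong object's gap.

First, soften C–H to around 3.8 eV by resetting its attractive exponent from 1.4344 to 1.54 Å⁻¹, keeping all hydrogen available for edge capping. Next, sample 1.50–1.57 every 0.01, as the margin is slim. Send DFT only hexagon-rich, nearly planar products carrying about 30 hydrogens per 100 carbons. Finally, compare gaps across several starting arrangements, since this tuned potential cannot guarantee your real edge structures.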